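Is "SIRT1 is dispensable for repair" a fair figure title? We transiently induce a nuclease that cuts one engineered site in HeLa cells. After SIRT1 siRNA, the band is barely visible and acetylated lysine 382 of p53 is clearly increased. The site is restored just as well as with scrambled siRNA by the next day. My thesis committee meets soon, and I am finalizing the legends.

Best answer: For now, use "Repair is unchanged at the SIRT1 depletion achieved." Acetylated p53 reports on the cell as a whole. The little SIRT1 that remains could still gather at one break, only more slowly.

To find out, run chromatin immunoprecipitation for SIRT1 and its substrate H4K16ac before induction, at its end, and about 4, 16, and 24 hours later. Adjust those times to your scrambled control. Include IgG, total H4, and a distant locus, place primers beside the cut, and verify similar cutting. Subtract IgG from each percent input value, then divide knockdown SIRT1 by scrambled SIRT1 wherever the latter is clearly detectable. Normalize H4K16ac to H4.

Look hardest at the later samples. If SIRT1 climbs above its uncut level while H4K16ac falls, active enzyme probably reached the site. That leaves the requirement unresolved, and you would need to repeat the measurements with a knockout, degron, or inhibitor. Your original title is justified if SIRT1 stays near background, local acetylation stays high throughout, and those same samples repair normally.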